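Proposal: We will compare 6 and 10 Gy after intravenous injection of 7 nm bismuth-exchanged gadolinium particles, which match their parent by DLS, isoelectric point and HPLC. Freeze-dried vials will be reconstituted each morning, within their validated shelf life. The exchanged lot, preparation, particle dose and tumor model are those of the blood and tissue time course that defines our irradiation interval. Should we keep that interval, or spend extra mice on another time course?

Review: Deterioration over a long study is the obvious concern, but freshly reconstituted, in-date vials answer it.

I looked harder at the use of an existing schedule for a reprocessed particle near the kidney's size limit. Processing can slow clearance, probably by removing the smallest particles, and DLS may overlook a shift of 1–2 nm. A derivative can therefore pass all three routine comparisons and still fill the blood at its parent's irradiation time. That would call for Taylor dispersion sizing and a fresh time course.

For that error to arise, however, some processing must separate the material that was timed from the material being injected. Here none does. Your interval comes from the exchanged lot itself, at the same dose in the same model, so it already includes whatever the exchange did to clearance. Keep it for both radiation doses, and proceed without the extra mice.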